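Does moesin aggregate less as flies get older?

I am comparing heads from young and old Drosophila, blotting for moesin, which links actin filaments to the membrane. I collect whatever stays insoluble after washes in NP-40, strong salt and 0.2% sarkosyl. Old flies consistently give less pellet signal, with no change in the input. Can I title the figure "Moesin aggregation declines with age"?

Not yet, because aggregation could even be rising. Your washes are mild enough to spare actin filaments and probably the moesin doing its ordinary job on them. Losing some of that abundant pool would swamp a small gain in aggregates.

Try a tougher series of Triton lysis, 1.6 M sucrose, overnight salt and DNase, and repeated 0.5% sarkosyl. Extra sarkosyl alone may not suffice. Conditions may need tuning for flies, so verify both that actin disappears from the pellet and that a known aggregate, such as expanded polyglutamine, stays. Then compare ages using that pellet.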